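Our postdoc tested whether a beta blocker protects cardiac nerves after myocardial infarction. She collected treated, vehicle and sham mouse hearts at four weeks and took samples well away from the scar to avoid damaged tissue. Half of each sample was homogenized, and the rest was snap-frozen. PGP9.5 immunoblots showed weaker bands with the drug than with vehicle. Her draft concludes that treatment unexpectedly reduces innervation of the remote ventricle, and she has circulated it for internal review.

The blots support a drop in total myocardial UCHL1, the protein that PGP9.5 antibodies detect, but they do not show nerve loss. Cardiomyocytes produce the post-infarction increase in this protein, and they do so even far from the scar. A drug that dampened their response would weaken the band with every nerve intact. Normalizing to shams cannot rescue the comparison, because nerves probably supply only about a quarter or less of the signal in normal mouse myocardium. Data behind that figure are sparse, so any bulk marker would first need validating in denervated or cell-specific knockout hearts.

The frozen halves may still answer her question. She should cryosection and post-fix one piece to see whether fibers have survived. If so, she can co-label anatomically matched sections for PGP9.5, troponin T and tyrosine hydroxylase. Thresholds must be set against myocyte staining in all three groups, and masks should contain only fibers outside muscle cells, since overall brightness would repeat the original error. She should then report masked area over myocardial area for each heart, relative to the sham mean, together with myocyte size and whether the two nerve markers agree.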